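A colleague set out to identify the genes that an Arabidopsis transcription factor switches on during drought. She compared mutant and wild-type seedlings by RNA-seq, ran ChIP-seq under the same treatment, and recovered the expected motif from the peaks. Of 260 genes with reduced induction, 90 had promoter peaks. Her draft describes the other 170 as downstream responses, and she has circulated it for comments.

Divide the 170 by promoter motif content before describing any as downstream. The draft looks for motifs only within peaks, so it cannot reveal a site that the immunoprecipitation failed to recover.

Such failures can be substantial, reaching around a third of occupied sites for one yeast factor, often beside transcription starts. That figure may not transfer to plants. She can gauge her own sensitivity by counting how many independently established targets have peaks.

The revised scan should cover each promoter and the stretch just after the start site. Genes with neither motif nor peak can be called likely indirect. Those with a motif belong under "possibly direct, binding unconfirmed," with proximal matches in drought pathways first in line for testing. Some matches will be coincidental.

An additional high-quality ChIP dataset is the cheapest next check and may confirm many. However, both experiments could fail at the same site, so nobody should be persuaded by two blanks. Resolving those genes takes an approach free of fixation and antibodies: mutating the motif to test function or, if it contains neighboring pyrimidines, UV damage footprinting to test occupancy.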